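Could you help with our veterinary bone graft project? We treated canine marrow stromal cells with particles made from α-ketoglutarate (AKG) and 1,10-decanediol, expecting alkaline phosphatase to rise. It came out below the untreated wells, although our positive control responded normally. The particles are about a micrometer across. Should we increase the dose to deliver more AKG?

Such drops can arise because cells engulf the particles, which release one diol per AKG. Decanediol particles can suppress differentiation and aggravate macrophage inflammation, so more could make matters worse.

Remake them with better-tolerated 1,8-octanediol, heating it with equimolar AKG under vacuum at 120 °C for 36 hours. Keep the particles small and titrate them. Evidence is sparse and dog cells may differ, so require alkaline phosphatase and mineralization above untreated, diol-only and size-matched PLGA wells. Tolerance of free diol alone cannot clear a formulation.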